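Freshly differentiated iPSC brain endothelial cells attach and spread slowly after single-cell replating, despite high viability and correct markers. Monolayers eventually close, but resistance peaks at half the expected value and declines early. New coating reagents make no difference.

This sounds most like dissociation stress, so add 10 µM Y-27632 at seeding and remove it after 24 hours. Single cells can remain viable while ROCK-driven contraction delays spreading, leaving a weaker barrier even after the monolayer closes.

If you already use it, or it only partly helps, work through these:

1. The harvest may be too harsh. Use Accutase just until cells release with gentle pipetting, spin at about 200 g, and seed promptly, since trypsin, hard trituration and time in suspension impair attachment.
2. Too few cells may be attaching. Compare 0.5 and 1 million viable cells per cm², aiming for confluence by the next morning, because gaps closed by growth tend to seal poorly.
3. The differentiation may be weak despite correct markers. Check starting iPSC density and replating day, and use fresh, light-protected retinoic acid, typically 10 µM on days 6 to 8.

The quickest test is to split one harvest with and without Y-27632 at both densities. Photograph at 4 and 24 hours, then follow TEER daily for a week. Faster spreading with higher, more sustained resistance in the treated inserts supports replating stress. If spreading improves but resistance stays low, repeat the differentiation from an earlier-passage vial with a different serum or B-27 lot.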